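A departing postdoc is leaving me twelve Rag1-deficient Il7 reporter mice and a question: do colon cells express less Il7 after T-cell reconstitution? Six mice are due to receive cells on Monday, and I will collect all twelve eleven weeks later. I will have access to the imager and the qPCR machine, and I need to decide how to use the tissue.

I'll take light, qPCR and histology from every colon at that one harvest. Reconstitution thins the wall and dims the reporter, yet nudges Il7/β-actin upward. Laboratories differ on this, so I must see whether it holds in my twelve. Light totals the organ's output and qPCR gives a ratio, so neither tells me what one cell does. The mRNA increase might reflect per-cell expression, cell mixture or β-actin, and that is still open. My figure will show the two readouts separately, with epithelial size next to them.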